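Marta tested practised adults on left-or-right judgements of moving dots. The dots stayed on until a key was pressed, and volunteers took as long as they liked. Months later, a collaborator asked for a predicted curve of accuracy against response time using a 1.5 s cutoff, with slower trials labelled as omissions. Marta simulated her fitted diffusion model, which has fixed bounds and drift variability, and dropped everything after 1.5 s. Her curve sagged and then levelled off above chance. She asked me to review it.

Marta's approach is sound. When people learn that a response window will close, even without a penalty, they can accept ever weaker evidence, so omissions become rare and accuracy slides to roughly chance at the deadline. Support for that varies between labs. But her volunteers had unlimited time, and a cutoff chosen months later cannot have changed their decisions. It really is simple truncation, and a plateau above chance is reasonable. She should make the usual check against observed accuracy and the share of trials beyond 1.5 s, then send the curve.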